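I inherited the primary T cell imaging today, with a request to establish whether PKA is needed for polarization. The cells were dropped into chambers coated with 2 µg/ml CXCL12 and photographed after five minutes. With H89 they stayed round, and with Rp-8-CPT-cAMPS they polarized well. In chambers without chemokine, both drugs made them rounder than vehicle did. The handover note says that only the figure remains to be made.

I could write that PKA is dispensable, but the resting cells bother me. The Rp compound evidently does something until chemokine arrives. It competes with cAMP, so extra cAMP could defeat it. I would have expected a Gi-coupled receptor to lower cAMP, yet CXCL12 raises it within seconds in CEM cells, with calcium partly responsible. That is thin support for primary cells, so I will image cAMP and PKA sensors every ten seconds after adding soluble ligand.

My priority is a weaker stimulus. I will coat at 2, 0.6 and 0.5 µg/ml, hold the antagonist constant, and go lower if controls still respond maximally. I need a coating on which they still polarize clearly. Using roundness = 4 × area/(π × major axis²), I will subtract each drug's own resting value.

I also want Ht31 and its inactive control, since cAMP cannot outcompete an anchoring disruptor. Early PKA activation, inhibition on sparse coating and agreement from Ht31 would convince me. Polarization with PKA visibly silenced would send me to H89's other targets. For now, I am marking the question unresolved.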